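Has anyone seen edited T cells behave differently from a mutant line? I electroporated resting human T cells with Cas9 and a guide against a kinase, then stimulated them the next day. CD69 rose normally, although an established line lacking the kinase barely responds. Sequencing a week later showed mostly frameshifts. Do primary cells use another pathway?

Best answer: Results like yours arise when cells are tested before the protein has gone. Editing takes time, misses some cells and leaves existing kinase intact, especially without division to dilute it. Measure editing and kinase staining over successive days, including stimulation day. Calculate the fraction left as (edited − background) / (matched control − background), and inspect the histograms for cells that remain positive. Stimulate once most have lost the kinase, with your null line alongside. So far, you have shown only that activation tolerates whatever depletion occurred overnight.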